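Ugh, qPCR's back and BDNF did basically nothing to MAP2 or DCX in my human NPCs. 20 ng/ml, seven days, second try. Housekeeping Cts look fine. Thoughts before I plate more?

My best bet is that the cells aren't very responsive to BDNF yet. Early human NPCs often have little full-length TrkB, and BDNF is better at supporting the survival and maturation of young neurons than at making progenitors commit. Your 20 ng/ml is standard, so I wouldn't start by raising it.

First, were FGF2 or EGF still in the medium? They can override a differentiation cue, so withdraw them if so. If they were already out, withdrawal alone may have induced both genes and left BDNF little to add. Compare your untreated day seven samples with undifferentiated cells: a big rise means differentiation is working, while no rise points to the medium or cells. Run NTRK2 on the same cDNA, using kinase domain primers because truncated TrkB can mislead you.

The other candidate is inactive BDNF, especially if both tries used one stock. Use fresh single-use aliquots with 0.1% BSA and replenish every two days. For a quick check, remove growth factors for four hours, give 50 ng/ml for 10 to 15 minutes and blot for phospho-ERK, comparing old BDNF, new BDNF, vehicle and FGF2 as a positive control. If only the new BDNF works, it was the stock. If neither works but FGF2 does, the cells probably aren't ready.

For the next plate, I'd withdraw mitogens for a week, then add BDNF or vehicle and collect at days 14 and 21, keeping a day zero sample. Fix parallel wells for DCX and MAP2 staining, since bulk qPCR can miss changes in neuron number and neurite length.

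If you simply need more neurons, 10 µM DAPT for the first four to seven days is a more dependable push, with BDNF there to support them. It also makes a useful positive control.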